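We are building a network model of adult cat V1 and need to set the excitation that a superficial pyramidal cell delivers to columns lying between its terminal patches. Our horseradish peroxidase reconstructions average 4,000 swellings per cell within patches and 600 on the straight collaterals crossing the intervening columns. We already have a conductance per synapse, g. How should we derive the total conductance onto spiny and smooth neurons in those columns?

First convert the swellings into synapses, because the input you want comes entirely from the part of the axon where the two differ. On those straight collaterals, only about half the swellings make contacts. The remainder house mitochondria and lack vesicles. Using 600g would make the excitation between patches nearly twice what the anatomy supports.

1. Weight collateral swellings by 0.55 and patch swellings by 1. Each cell then supplies about 330 synapses between patches and 4,000 within them. The total falls by only about 6%, but your pathway falls by 45%.

2. Assign roughly four-fifths of the 330 to spiny neurons. The summed conductances are about 264g onto spiny cells and 66g onto smooth cells.

3. Leave g unchanged. Postsynaptic density size gives no reason to make these synapses weaker, although equal physiological strength remains an assumption.

4. Rerun the model with collateral weights of 0.4 and 0.7, meaning 240 and 420 synapses. These bounds are provisional, so if your conclusions change between them, measure the fraction in your material by serial electron microscopy.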